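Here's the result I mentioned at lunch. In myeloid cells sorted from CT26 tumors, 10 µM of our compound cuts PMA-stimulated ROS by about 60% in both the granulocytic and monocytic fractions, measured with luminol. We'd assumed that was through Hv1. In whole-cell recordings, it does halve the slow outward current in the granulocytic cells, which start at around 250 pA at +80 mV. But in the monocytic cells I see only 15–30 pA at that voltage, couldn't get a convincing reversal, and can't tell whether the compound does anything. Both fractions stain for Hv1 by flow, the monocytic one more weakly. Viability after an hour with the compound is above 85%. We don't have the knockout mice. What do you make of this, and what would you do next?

I suspect at least part of the ROS effect is independent of Hv1. The compound does inhibit the granulocytic current, but halving it usually shouldn't cut ROS by 60%, since even knockout neutrophils retain a substantial burst. Equal inhibition in both fractions also suggests a shared target, such as the luminol reaction, myeloperoxidase, NOX2 or PKC.

The monocytic recordings are inconclusive, because 15–30 pA is comparable to leak through a 3–5 GΩ seal, so even genuine Hv1 may give no convincing reversal. A small Hv1 current could still support a small burst, and staining doesn't establish functional channels.

First, test the compound on cell-free peroxide, HRP and luminol, and on xanthine/xanthine oxidase. Inhibition there points to assay interference or scavenging. Then repeat the cell experiment using SOD-inhibitable cytochrome c reduction or PMA-stimulated oxygen consumption, with DPI as a control. If the effect disappears, it was probably detection or myeloperoxidase. Check monocytic purity too, since a few granulocytes could dominate that luminol signal.

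If inhibition holds, compare dose responses for ROS and current, and add the compound on top of 100–300 µM zinc in phosphate-free saline. Further inhibition suggests another target. Hvcn1 CRISPR in a myeloid line would be more decisive and needs no mice.

For monocytic patching, try two-second ramps from −60 to +150 mV, which these cells may tolerate better than long steps, at pipette pH 6.2 and bath 7.4. Subtract each sweep's linear leak, fitted between −60 and −30 mV, and read near +145 mV. Identify the current by reversible suppression in acidic baths and final block with zinc or 200 µM ClGBI. Compare your compound with time-matched vehicle, remembering that slowed gating can resemble block on ramps. If the current stays too small, try pipette pH 5.5, fitting leak below the new threshold. For now, I wouldn't attribute either ROS result to Hv1.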